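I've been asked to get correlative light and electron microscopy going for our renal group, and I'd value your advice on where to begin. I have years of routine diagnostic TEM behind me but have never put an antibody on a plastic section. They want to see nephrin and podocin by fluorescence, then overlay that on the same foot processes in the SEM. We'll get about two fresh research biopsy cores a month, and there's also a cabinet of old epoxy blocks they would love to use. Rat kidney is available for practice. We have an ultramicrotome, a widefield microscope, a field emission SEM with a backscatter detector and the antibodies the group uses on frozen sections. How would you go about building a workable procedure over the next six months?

I'd develop the method on rat kidney in LR White, staining sections for fluorescence and then imaging those same sections in the SEM.

- In months one and two, establish labeling. Fix 1 mm pieces in 4% formaldehyde for two hours, with and without 0.1% glutaraldehyde. Skip osmium, and cure in sealed gelatin capsules at 50 to 55 °C. Collect 100 nm sections on coated indium tin oxide coverslips. Block, then try primaries overnight at two to five times their frozen section concentration, keeping sections wet. Include a control without primary, and screen other antibodies early if yours fail.

- In months three and four, establish correlation. Image with DAPI in a removable mountant, rinse, stain with uranyl acetate and lead citrate, and start backscatter imaging around 3 to 5 kV. Register using nuclei or beads. Expect paler membranes than you're used to.

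- In months five and six, move to biopsies, banking pieces as soon as fixation is settled. Check each for glomeruli.

Tell the group that widefield resolution, about 250 nm, won't reliably separate neighboring slit diaphragms. That needs structured illumination or immunogold. If LR White labeling fails, try Tokuyasu cryosections with a collaborator.

Keep the epoxy archive mainly for morphology. Sodium ethoxide etching with heat retrieval deserves one trial, but osmicated tissue often won't label.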